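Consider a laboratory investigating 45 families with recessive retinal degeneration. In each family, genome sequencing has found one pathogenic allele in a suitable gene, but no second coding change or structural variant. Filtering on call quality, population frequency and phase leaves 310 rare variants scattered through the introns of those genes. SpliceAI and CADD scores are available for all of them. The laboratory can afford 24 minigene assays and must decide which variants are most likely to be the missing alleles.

Taking the 24 highest scores would neglect the branchpoint, the nucleotide at which the intron forms its lariat. A change that disables it may receive a modest SpliceAI score or even zero, so relaxing the threshold is an incomplete remedy. Scores that draw on conservation also mislead, because functional branchpoints need not be conserved. These variants must be selected by position and ranked among themselves.

Begin with all 310 variants. Annotate them with BPHunter, or overlap them with branchpoints mapped 3–100 nucleotides before acceptors. Include predicted sites, as experimental maps alone may miss about half of the relevant ones. Keep substitutions and deletions affecting the branchpoint or either of the two bases upstream in the transcript, considering the full extent of each deletion. When using BPHunter, require at least 3 of its 10 points.

Next, order the survivors. Whole-motif deletions and changes at the branchpoint or position −2 lead, although exchanging one pyrimidine for the other at −2 is somewhat less suspicious. Strongly favor an intron's only branchpoint, then the two closest to the acceptor where there are at most three. A full or relaxed consensus match, support from several sources and low population variation add confidence. Conservation is merely a bonus.

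A second class requires its own search. A new acceptor dinucleotide between the branchpoint and natural acceptor can disrupt splicing even when it forms a weak site, so flag every such variant.

Finally, set aside assays for both classes according to segregation and phenotype, and give the rest to general predictions, including pseudoexons. Sorting this final list by SpliceAI would undo the work. Check that the procedure retrieves published variants of both classes, and design constructs to show exon skipping and partial or complete intron retention.

Many candidates will splice normally, and missplicing alone does not establish pathogenicity. The approach handles insertions poorly and excludes distal and newly created branchpoints. Its gain over newer predictors remains unmeasured.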